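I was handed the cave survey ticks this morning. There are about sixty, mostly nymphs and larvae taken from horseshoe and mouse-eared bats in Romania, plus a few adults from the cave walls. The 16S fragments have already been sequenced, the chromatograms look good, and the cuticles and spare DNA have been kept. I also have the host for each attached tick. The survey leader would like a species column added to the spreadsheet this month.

I could paste in the first BLAST hits today, but I would be copying other people's identifications unseen. If one is wrong, it can still score 100%, so being strict about identity won't protect me.

First I need to know what could be here. I'll list the region's bat ticks and their synonyms, starting with *Ixodes vespertilionis*, *I. simplex* and *I. ariadnae*, and check 16S and COI availability separately. If one has no correctly named sequence, its ticks could land on another name without any sign of trouble.

I want several unrelated submissions per species, ideally tied to examined vouchers. Our adults could fill gaps once they have been keyed out.

Then comes the part that deserves most of my time. I'll trim references and queries to our amplicon, align them, and build a bootstrapped maximum-likelihood tree per marker. Mitogenomes go in too, as their length says nothing about their labels. Anything nesting in another species or sitting far from its own stays out until verified. I shouldn't declare it wrong, since caves might well hold distinct lineages.

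With the verified set, I'll divide mismatched sites by sites compared for each pair and put my cutoff in the gap separating distances within species from those between them. I'll also compare every tick with the other records named like its top hit. A solitary perfect match with distant namesakes makes that record suspect.

Morphology and COI come next. COI is mitochondrial too, but it brings different references. Possible hybrids or shared mitochondria would need nuclear data. If the host or anatomy contradicts a hit, I'll examine the reference as well as our blanks.

I can't say how common bad records are, so I'll try the finished database on keyed adults I have held back. Ticks with consistent evidence get species names. The rest get provisional ones, and their vouchers stay in the collection.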